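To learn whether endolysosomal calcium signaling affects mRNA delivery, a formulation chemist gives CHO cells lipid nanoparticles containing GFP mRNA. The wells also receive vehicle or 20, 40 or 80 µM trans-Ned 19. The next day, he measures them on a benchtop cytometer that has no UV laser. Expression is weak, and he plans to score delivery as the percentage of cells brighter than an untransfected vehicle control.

Question 1. Would a reproducible rise with dose show that delivery had improved?

Answer. It would not be enough. Trans-Ned 19 can add its own signal to the GFP channel without a UV laser, lifting cells that made no GFP above the vehicle threshold. That error can grow with concentration and recur on every plate.

Question 2. What should define a positive cell?

Answer. It should outshine GFP-negative cells holding the same amount of drug. He should prepare wells with nanoparticles carrying an mRNA for a nonfluorescent protein, add vehicle or each drug concentration, and keep incubation, washing and detector settings alike. The 99.5th percentile of each control becomes the cutoff for GFP wells at that dose only.

Question 3. How can he find out whether his instrument is affected?

Answer. The evidence is thin and offers no standard correction, so he should overlay the treated negative controls on the vehicle negative control. The share crossing the vehicle threshold is each dose's false-positive rate. If the distributions do not move, he can use one threshold throughout.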